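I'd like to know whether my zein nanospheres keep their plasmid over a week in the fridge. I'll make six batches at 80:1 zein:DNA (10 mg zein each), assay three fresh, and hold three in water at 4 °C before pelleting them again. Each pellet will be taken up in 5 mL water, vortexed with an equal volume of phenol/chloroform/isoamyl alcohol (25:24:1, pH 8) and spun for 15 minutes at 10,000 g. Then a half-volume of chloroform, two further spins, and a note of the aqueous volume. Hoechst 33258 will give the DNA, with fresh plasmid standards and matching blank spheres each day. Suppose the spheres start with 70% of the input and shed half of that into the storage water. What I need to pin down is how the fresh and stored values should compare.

The stored pellets should give about half the fresh value. Each batch receives 125 µg of plasmid, so fresh spheres hold about 87.5 µg and stored spheres about 44 µg, or 70% and 35% of input. In 5 mL, that is roughly 17.5 and 8.8 µg/mL.

Pelleting again leaves the shed DNA in the discarded storage water. Phenol/chloroform then dissolves the zein, and at pH 8 the retained plasmid stays in the aqueous phase. Extraction may lose a little, but both sets should lose a similar fraction, preserving the ratio. Subtract the blanks, read against that day's standards, and multiply by the recorded aqueous volume before comparing the means.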